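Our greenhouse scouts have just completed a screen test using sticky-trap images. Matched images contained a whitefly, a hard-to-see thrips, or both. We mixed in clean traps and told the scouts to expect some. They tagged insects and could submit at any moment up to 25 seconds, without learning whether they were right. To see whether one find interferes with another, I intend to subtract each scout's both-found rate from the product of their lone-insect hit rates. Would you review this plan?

Go ahead with that calculation. The thing I check in a self-paced test without feedback is whether observers were assured of at least one target. Such an assurance makes them persevere until their first find, which raises lone-target hit rates without a matching gain on pairs and so enlarges the estimate. Your scouts expected clean traps and could submit whenever they wished, so that pressure was absent. You have no reason to adjust the scores or repeat the session on this account.

For each scout, take the hit rate on whitefly-only images and multiply it by the hit rate on thrips-only images. This predicts how often both would be tagged if the detections were independent. Subtract the fraction of two-insect images on which both were actually tagged. Clean traps enter none of these three rates.

Average the differences across scouts and give a confidence interval. A reliably positive result can be read in the usual way, as a subsequent search miss effect under your briefing. Include that briefing verbatim in the write-up, together with the three component rates.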